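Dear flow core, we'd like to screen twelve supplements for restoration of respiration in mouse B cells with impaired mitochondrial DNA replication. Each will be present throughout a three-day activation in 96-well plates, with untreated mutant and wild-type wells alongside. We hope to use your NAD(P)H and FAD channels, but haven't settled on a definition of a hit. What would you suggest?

Defining rescue requires knowing which way the untreated defect moves your signal, and yours is a sustained defect. Cells that develop with a pathway disabled may end up looking very unlike cells in which it has just been switched off.

If you borrowed the acute rule and rewarded increases in FAD/(NAD(P)H+FAD), you might discard a real rescue, because restoring the normal activation gain in NAD(P)H would lower the ratio. You could also favour supplements that merely prevent activation.

Your mutants can start with a higher ratio than wild type despite respiring less, with NAD(P)H close to that of resting cells. Why is not settled, and experience varies among labs, so book a pilot with resting and activated cells of both genotypes to find your own direction and range.

For the screen, wash the cells and allow 45–60 minutes in defined medium, with and without glucose. We'll record both channels at constant temperature, add oligomycin at a dose titrated around 10 µM, and reread to a plateau. Call a supplement a hit if it restores an NAD(P)H rise toward that of activated wild type. Keep the baseline ratio as supporting information, and take the hits on to an oxygen consumption assay.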